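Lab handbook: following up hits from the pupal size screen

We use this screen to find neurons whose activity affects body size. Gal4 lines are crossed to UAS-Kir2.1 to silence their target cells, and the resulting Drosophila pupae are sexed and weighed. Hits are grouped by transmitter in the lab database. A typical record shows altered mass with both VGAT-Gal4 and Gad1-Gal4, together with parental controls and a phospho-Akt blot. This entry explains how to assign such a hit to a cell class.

1. Repeat the VGAT-Gal4 cross with the insulin-producing cells (IPCs) protected by Ilp2-LexA and LexAop-Gal80, alongside unprotected animals and matched controls for both. Pupal mass reflects larval growth, and the standard VGAT line labels these growth-controlling cells in larvae while the Gad1 line does not. Two hits can therefore involve different neurons.
2. Check that a reporter disappears from IPCs. This use of Gal80 needs validating in our stocks, and residual silencing could masquerade as another site.
3. Silence with Ilp2-Gal4 too, whatever the blot shows. IPCs may alter size without a detectable change in insulin signalling. Remember that this driver has weak nerve cord expression.
4. Score rescue within each sex, because effects can differ. Complete recovery implicates IPCs, some recovery suggests several populations, and none indicates other cells.
5. Stain larval reporter brains for GABA and Ilp2. The two broad drivers have distinct patterns, and both include GABA-negative neurons.
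6. File the hit under its driver name. A transmitter label requires an intersectional test backed by GABA staining, because other GABA-negative cells remain candidates.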